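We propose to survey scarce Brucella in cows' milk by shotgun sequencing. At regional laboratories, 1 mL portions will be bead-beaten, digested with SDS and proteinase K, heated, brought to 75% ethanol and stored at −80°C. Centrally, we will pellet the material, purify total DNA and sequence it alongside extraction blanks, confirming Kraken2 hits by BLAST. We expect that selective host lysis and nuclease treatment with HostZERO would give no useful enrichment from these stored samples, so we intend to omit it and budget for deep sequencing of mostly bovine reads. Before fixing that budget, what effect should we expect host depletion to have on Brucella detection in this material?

HostZERO depends on bacteria staying intact while host cells are lysed and the exposed DNA is digested. So what state will Brucella be in on arrival? After bead beating, SDS, proteinase K and heat, most cells should be broken, and ethanol will compromise the membranes of any that remain. Bovine and bacterial DNA will then come down together in the pellet.

Could some target still be protected? Living inside milk phagocytes offers no shelter once those cells have been digested, and Brucella forms no spores. DNA trapped in debris might escape the nuclease, but so would bovine DNA. Residual SDS or ethanol might inhibit the enzyme, which would only make depletion fail for both. None of these restores selectivity.

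That makes the likely effect worse than a lack of enrichment. Released Brucella DNA would be discarded or digested with the host DNA, so an infected sample could read as negative. The bovine read fraction might even fall and look like success, simply because resistant spores and reagent contaminants make up more of the little that remains.

Without depletion, false hits from reagents or misclassified bovine sequence are reasonably covered by the blanks and BLAST, as long as matches distinguish classical Brucella from its close Ochrobactrum relatives. The remaining limit is sampling. A millilitre may hold very few target genomes among perhaps a hundred thousand bovine cells, each with roughly two thousand times as much DNA as one bacterium, so even a deeply sequenced negative will not exclude infection.

I expect, with high confidence, that host depletion would reduce Brucella detection in this material and could abolish it at low loads. Omit it, purify total DNA and budget for deep sequencing as proposed.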